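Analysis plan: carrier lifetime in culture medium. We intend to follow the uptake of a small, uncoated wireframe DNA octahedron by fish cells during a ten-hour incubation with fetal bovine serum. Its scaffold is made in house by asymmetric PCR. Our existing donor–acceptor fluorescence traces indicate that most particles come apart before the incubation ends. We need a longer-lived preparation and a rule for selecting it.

Most people would first load the scaffold with as many nuclease-resistant phosphorothioate linkages as the polymerase can make. That overshoots, because folding fails well before amplification does. Expect impaired folding at 35% α-thio-dNTPs and poor, easily degraded particles at 50%, despite a usable PCR yield.

Our default will therefore be 20%, with 160 µM normal and 40 µM α-thio nucleotide for each base. A share of 15–20% can roughly double survival at ten hours. That expectation rests on limited evidence in mouse serum, so we will compare 0, 10, 15, 20 and 35% in one bovine serum lot.

Each preparation will be checked against the unmodified control by gel and microscopy. Excess unfolded scaffold will prompt lower substitution, since extra staples are unlikely to help.

We will calculate E = 1 − I_DA/I_D from donor intensities with and without acceptor, finishing with DNase to obtain the baseline. The intact fraction near the dyes is (E − E_digested)/(E_initial − E_digested). Selection will depend on folding and survival, with yield determining only how many reactions we pool.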